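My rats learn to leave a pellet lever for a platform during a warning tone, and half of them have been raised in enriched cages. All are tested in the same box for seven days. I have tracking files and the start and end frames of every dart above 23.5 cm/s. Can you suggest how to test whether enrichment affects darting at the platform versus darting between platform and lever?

A dart defined by speed is often just the fastest part of a longer movement. The rat is already traveling before your start frame and still slowing after your end frame, so a real crossing can appear to involve only the platform.

Merge darts under 0.8 s apart and measure their counts and kinematics. Then widen each by 1 s in both directions, and classify the original and widened tracks as platform, lever, both or neither. Base statements about travel on the widened tracks, using visit order for direction.

Fit log[P(category)/P(neither)] = housing × day + rat-specific intercept and day slope to each version, and report both sets of predicted probabilities. A housing effect confined to the original darts may concern only where rats hurry.

There is little evidence on the ideal width, so check speed traces and video, and repeat at 0.5 and 2 s. Flag overlaps with shocks or other darts. Finally, use equally long non-dart windows, matched for rat, cue period and starting zone, to see what widening alone contributes.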